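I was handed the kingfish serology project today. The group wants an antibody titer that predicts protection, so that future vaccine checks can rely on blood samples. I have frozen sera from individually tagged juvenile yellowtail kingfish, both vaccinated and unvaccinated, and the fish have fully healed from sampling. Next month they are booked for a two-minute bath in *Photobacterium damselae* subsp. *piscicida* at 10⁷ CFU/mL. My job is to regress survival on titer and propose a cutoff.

My cutoff will mean little if fish survive simply because nothing got in. With healed skin and such a short bath, I expect sparse, erratic deaths, and adjusting the concentration probably won't help. I need approval to give each anesthetized fish one 1–2 mm tail cut immediately before immersion, so that mortality responds to dose.

The evidence for this is slim, so I'll check it three weeks ahead. I'll bathe cut, unvaccinated siblings at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, about 20 per level over two tanks, alongside intact fish. I want a rising response in both tanks and a concentration giving 60–80% mortality.

On the day, I'll work blind, plate the bath and spread both groups evenly across tanks. Uninjured fish rarely pick this up from neighbors, but mine will be wounded, so I'll keep cut, sterile-bath controls in shared and separate water. I'll euthanize moribund fish and run kidney culture and PCR on them and the survivors.

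Only then will I fit the logistic regression, noting that it may miss protection operating in the skin.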